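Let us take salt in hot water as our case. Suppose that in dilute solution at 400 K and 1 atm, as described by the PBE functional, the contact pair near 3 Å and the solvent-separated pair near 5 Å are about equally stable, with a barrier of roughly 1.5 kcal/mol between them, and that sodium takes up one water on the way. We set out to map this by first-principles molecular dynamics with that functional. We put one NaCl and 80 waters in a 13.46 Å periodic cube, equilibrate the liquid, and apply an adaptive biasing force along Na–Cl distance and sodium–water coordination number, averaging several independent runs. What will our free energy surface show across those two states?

Once converged, the adaptive bias cancels the mean force along both coordinates, so we can cross repeatedly between the two states and recover their free energies. Biasing the coordination number also lets us sample the entry of water into sodium's shell, which could lag if we drove the distance alone.

We should ask whether so small a box distorts the picture. Half its edge is 6.73 Å, so both minima and the barrier lie within the range where the pair distance is well defined. At a separation of 5 Å, the nearest image of the partner is still at least 8.5 Å away, and water screens its pull by a factor of several tens. We estimate a shift between the states of roughly 0.1 kcal/mol, too little to erase either well.

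We will therefore see two basins of about equal depth, the contact pair near 3 Å and the solvent-separated pair near 5 Å, joined by a saddle roughly 1.5 kcal/mol high, with sodium's water coordination rising by one as the ions part.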